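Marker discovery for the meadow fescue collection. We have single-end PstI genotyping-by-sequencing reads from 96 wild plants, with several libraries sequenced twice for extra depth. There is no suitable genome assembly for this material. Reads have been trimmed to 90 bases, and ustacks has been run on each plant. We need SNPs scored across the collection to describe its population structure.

1. Pool all plants' consensus sequences into one FASTQ, with unique, sample-labelled names and constant high qualities.
2. Merge with `ustacks -m 1 -M 2 -N 4`, because cstacks can silently lose most shared tags, especially deep ones. Depth one suffices because each record is a locus.
3. Keep tags found in half the plants, so markers are comparable.
4. Run all-against-all blastn and keep one tag per group at 98% identity or above before aligning reads, because alleles left as separate references hide SNPs.
5. Compare with cstacks, since the evidence is limited.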